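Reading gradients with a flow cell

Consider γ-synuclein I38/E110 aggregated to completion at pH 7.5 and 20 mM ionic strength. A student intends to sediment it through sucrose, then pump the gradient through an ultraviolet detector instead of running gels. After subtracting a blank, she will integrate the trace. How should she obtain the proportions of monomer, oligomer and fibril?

Oligomers and fibrils from this reaction both reach 50% sucrose, so the bottom peak overstates fibrils on any detector. In plain buffer, however, the oligomers remain suspended after 30 minutes at 100,000g.

Perform that spin first and quantify the pellet, which holds fibrils and any other large aggregates. Immediately sediment the supernatant through 10–50% sucrose at 113,000g for 4 hours, separating oligomers from the monomer at the top. Inspect the deepest fraction, which may include short fibril fragments, by electron microscopy. Take the fibril estimate from the pellet, and use the trace to divide the remainder.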